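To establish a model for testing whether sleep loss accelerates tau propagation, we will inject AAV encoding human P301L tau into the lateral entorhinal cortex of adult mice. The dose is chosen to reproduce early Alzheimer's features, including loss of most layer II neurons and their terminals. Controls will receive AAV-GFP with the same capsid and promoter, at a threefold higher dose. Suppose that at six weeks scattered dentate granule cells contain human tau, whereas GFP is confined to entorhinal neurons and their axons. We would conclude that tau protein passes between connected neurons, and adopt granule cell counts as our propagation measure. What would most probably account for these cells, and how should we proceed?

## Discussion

Granule cells receive the layer II projection, so the location fits transfer between connected neurons. Simple leakage of virus into the dentate, or ordinary anterograde passage of this capsid, should also appear with GFP, especially at three times the dose. Its absence makes both unlikely, and a human-specific antibody would exclude endogenous mouse tau.

However, the control differs in something besides the protein. Your tau dose kills most layer II neurons, whereas the GFP neurons presumably stay intact. Dying cells and disintegrating terminals spill their contents, including at the granule cell dendrites, and recruit glia that process the debris. Those contents include tau and may include persisting AAV particles or genomes. A granule cell that acquired functional vector would make its own human tau, so a very small transfer could yield a conspicuously stained cell. Extra GFP vector in intact neurons does not test this route.

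I therefore think the cells most probably reflect release from degenerating neurons, rather than demonstrating transfer across living synapses. I am fairly confident that the design confounds the two, but much less sure of the cargo. I lean towards vector if the cells are scattered and brightly filled, though uptake of released tau remains plausible. Either would undermine your measure, because sleep loss could raise the count just by hastening entorhinal death.

Before adopting the counts, run a pilot pairing human tau staining with in situ hybridization for vector RNA in the same granule cells. Transcript in those cells would point to local expression, while its absence would support protein transfer. Then lower the dose until layer II neurons and terminals survive through six weeks. Proceed to the sleep experiment only if tau-positive, transcript-negative granule cells still appear under those conditions, and use those cells as your measure.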